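Staining for F4/80 is meant to pick out macrophages, so that you can count them and ask whether they divide. But in brown fat from mice kept in the cold, dendritic cells carry it too, and probably contribute most of the dividing cells. Macrophages end up looking more proliferative than they are.

Notice that adding mice won't help. When a marker admits two populations, replication just measures the mixture more precisely.

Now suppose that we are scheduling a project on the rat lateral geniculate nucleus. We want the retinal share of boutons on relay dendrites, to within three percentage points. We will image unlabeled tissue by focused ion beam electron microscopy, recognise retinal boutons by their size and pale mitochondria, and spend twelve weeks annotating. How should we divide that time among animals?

Before dividing anything, see that every animal will be scored by the same unverified sign, so any impostor gets counted in every replicate. Pallor is our F4/80. Our dendritic cells may be F2 boutons, the terminals on interneuron dendrites. We could spend twelve weeks putting narrow error bars around an inflated number.

In mice, F2 boutons resemble retinal ones in volume and can have pale mitochondria, so those traits don't establish retinal origin. Results vary among labs, and for our rats this is a suspicion to test.

So schedule a pilot first. Inspect each pale or ambiguous bouton all over, and classify it as F2 if it both gives and receives synapses. Trace the others to exclude interneuron parents. Have someone score confirmed interneuron terminals blind, to learn how often they look retinal. Then use the time per checked bouton, and the fraction left unresolved, to decide how many animals you can afford and whether three points is attainable.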